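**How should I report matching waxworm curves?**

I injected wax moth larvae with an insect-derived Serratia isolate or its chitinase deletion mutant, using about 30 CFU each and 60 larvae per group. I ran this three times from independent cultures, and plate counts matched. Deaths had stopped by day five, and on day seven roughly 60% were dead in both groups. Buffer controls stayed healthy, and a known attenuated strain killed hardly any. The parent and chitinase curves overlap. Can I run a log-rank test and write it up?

The usual approach is a log-rank comparison at one dose, and its weakness is that a dose that kills every animal can hide a mild defect. With a very lethal bacterium, even a few dozen impaired cells may overwhelm the host, although a severely attenuated control still stands out. In that case you would dilute until a few animals survived the parent.

However, about 40% of your larvae survive the parent, and you watched until deaths stopped. Your assay already has room to show reduced killing, so lowering the dose is unlikely to help. Go ahead with your analysis.

Plot Kaplan–Meier curves, censor the survivors at day seven, and compare the mutant with its concurrent parent by log-rank test, stratified by experiment. Report time to death, final survival and the plated doses. A confidence interval for the survival difference will show how large an effect remains possible. If the test agrees with your impression, say that no attenuation was detected after injection at this dose. Infection by feeding remains a separate question.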